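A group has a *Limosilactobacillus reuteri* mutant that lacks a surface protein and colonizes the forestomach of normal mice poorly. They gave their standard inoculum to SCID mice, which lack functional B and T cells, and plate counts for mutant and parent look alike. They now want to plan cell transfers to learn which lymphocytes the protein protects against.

First derive what equal counts imply. Suppose burden is the smaller of a ceiling, K, and dose times colonizing efficiency. Once both strains' products exceed K, both read K, however different their efficiencies. A permissive host could therefore hide a defect unrelated to lymphocytes.

This model is unproven, so check directly before transferring cells. Give SCID mice each strain at the standard dose and at least tenfold lower. A reproducible gap where the parent colonizes reliably shows a defect needing no lymphocytes. Transfers become well founded if equality holds near the parent's threshold and the normal-mouse defect emerges alongside adaptive responses.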